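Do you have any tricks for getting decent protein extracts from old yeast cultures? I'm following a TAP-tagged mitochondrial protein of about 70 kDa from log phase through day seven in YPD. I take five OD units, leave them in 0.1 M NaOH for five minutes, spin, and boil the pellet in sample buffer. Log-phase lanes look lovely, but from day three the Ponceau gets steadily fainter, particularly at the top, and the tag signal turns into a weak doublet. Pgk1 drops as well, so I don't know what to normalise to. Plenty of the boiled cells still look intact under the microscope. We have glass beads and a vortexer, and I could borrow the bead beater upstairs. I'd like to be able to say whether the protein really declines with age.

Your main problem is almost certainly incomplete lysis. Stationary cells build tough walls that resist brief alkali treatment, which fits the intact cells, fading Pgk1 and loss of large proteins. Borrow the bead beater and break them in TCA, which also stops the vacuolar proteases that rise with age and may be producing your doublet.

Resuspend five to ten OD units in 200 µL of cold 20% TCA and freeze at −80 °C until you have every time point. Add an equal volume of 0.5 mm glass beads and beat for four to six 45-second bursts, with ice between. Check under the microscope and continue until about 90% of the day-seven cells are broken. Collect the lysate, rinse the beads with 5% TCA, pool and spin for ten minutes at full speed. Wash with cold acetone and dissolve in 100 µL of sample buffer, adding Tris base if it turns yellow. Heat for five minutes at 95 °C, or ten at 65 °C for a membrane protein. The vortexer also works, but allow about ten one-minute rounds.

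Load equal protein, measured with an assay that tolerates your SDS and reductant, and normalise to whole-lane Ponceau, since neither protein per OD nor Pgk1 is safe to assume constant. Blot for Por1 too, because mitochondrial content rises after the diauxic shift and you'll want to know whether your protein follows it.

Before repeating everything, compare both methods on log-phase and old cells. If the doublet disappears with TCA, it arose during extraction. If it persists, it could be unimported precursor or real processing. To check, extract tagged log-phase cells mixed with old untagged cells, where any new lower band must come from the prep.

I'd believe a decline that holds against both total protein and Por1 in three independent cultures. Plate for viability at each time point as well, so you don't mistake dying cells for regulation.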